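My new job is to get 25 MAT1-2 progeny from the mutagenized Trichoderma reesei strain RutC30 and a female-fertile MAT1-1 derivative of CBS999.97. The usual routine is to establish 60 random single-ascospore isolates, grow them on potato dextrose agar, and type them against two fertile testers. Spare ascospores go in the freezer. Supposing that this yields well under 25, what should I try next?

I'd be tempted to blame luck and repeat it more carefully. Yet the routine treats the isolates I can grow as a fair sample of meiosis, although one parent has had its genome knocked about. Wherever certain offspring tend to die before being counted, the same classes go missing in every batch. More scrupulous randomising can't bring them back.

With these parents, the missing class is known to be MAT1-2, which makes up only about a quarter of viable progeny. Unbalanced chromosome sets inherited from RutC30 are a plausible reason, but not a proven one. Sixty isolates should give around 16. A disappointing batch would therefore be normal, and I could waste a month replacing good testers or remaking a good cross. Nor would it contradict the MAT1-2 bias described in high producers, which is a rise from a low starting level.

So the next thing to try is a larger sample, sized from this cross's overall frequency. I'll compare my fraction and its binomial interval with 0.27. If they agree and I'm ten short, I need about 37 more isolates on average, or 56 for 95% assurance. I'll thaw the spare spores, divide 56 by my establishment rate, and pick whole water-agar plates, slow germlings included. Better still, since I haven't started, I can aim for 121 established isolates at the outset.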